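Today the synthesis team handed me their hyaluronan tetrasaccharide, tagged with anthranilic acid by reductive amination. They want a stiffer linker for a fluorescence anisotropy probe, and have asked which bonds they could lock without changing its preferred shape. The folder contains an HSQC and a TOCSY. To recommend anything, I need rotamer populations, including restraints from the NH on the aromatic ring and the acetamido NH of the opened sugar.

An unrestrained bond could look floppy and mislead the chemists, so both NH signals must be good. My instinct says pH 8, for fear of losing the amide above 9. However, generic rates undersell this amide, and the aniline prefers stronger base. I'll pencil in 9.4, remembering that the precedent is one molecule. First I'll follow both peaks in 95% H2O between pH 6 and 10, then collect restraints wherever the limiting peak is sharpest. If proton and carbon shifts there depart substantially from pH 6, my recommendation may hold only in alkali.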